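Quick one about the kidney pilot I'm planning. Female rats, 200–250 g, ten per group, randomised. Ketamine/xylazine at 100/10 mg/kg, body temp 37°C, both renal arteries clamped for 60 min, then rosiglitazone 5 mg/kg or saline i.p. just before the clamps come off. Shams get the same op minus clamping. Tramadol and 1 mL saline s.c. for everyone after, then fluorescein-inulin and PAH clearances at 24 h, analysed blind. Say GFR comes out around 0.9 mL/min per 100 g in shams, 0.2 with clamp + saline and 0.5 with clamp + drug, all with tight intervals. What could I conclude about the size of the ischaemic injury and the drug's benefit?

The size of the injury depends on the sham baseline, so the first question is whether anaesthesia and surgery depress filtration by themselves. Ketamine/xylazine and laparotomy can reduce renal perfusion acutely, but in warmed rats given fluid and analgesia, little of this should persist at 24 hours. A sham GFR of 0.9 mL/min per 100 g is within the normal range. Even if unoperated rats reached 1.0, the estimated loss would move only from 78% to 80%. All groups also share the operation, so the difference from sham measures what clamping adds.

A second consideration is how damaged tubules handle the markers. Some filtered inulin can leak back after severe ischaemia, making clearance underestimate filtration at the glomerulus. To explain the whole deficit, however, nearly four fifths would have to leak back, which would itself be severe injury, and reduced leakage with treatment would still be a benefit. This affects the mechanism more than the functional conclusion. PAH extraction also falls with proximal tubular damage, so its clearance should not be equated with true plasma flow without renal venous sampling.

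The results would therefore support a severe ischaemic injury with substantial, partial protection. Clamping lowers GFR, measured as inulin clearance, by 0.7 mL/min per 100 g, or about 78%. Rosiglitazone given just before reperfusion raises it by 0.3, to 2.5 times the saline value, recovering about 43% of the deficit and leaving function about 44% below sham. That conclusion applies to female rats at 24 hours, with lasting benefit requiring a later measurement.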